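How much of a result is settled in the previous flask? I have been reading about a colorectal cancer line that barely forms colonies in soft agar after several days in reduced serum, although the agar contains full serum. Nobody knows why, but the depressed baseline can make a drug seem to confer new growth ability.

Purified rat insulin-producing cells have their own unexplained memory. Left for about a week in serum-free culture, they stay alive but can stop dividing in response to glucocorticoids, so an active compound looks inert. Neither assay resets the cells that enter it.

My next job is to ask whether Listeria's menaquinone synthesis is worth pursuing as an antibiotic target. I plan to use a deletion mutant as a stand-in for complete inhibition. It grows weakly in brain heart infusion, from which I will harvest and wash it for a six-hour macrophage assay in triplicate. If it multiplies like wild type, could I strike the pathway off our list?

I would be assuming that my assay wipes out the night before. The broth occupies the place of the low-serum period or the week of waiting, but those cases cannot give me the direction of error. That comes from knowing that broth can provide menaquinone and that membranes retain and reuse it. An eightfold excess buys about three doublings. Performance would be flattered, and I might discard a useful target.

So I could not strike it off. Despite its weakness in broth, this mutant can multiply normally in macrophages for hours, probably on leftover cofactor. I will grow both strains in defined medium with ample or limiting menaquinone, titrating around 25 ng/ml for reduced yield and intact viability. Each inoculum gets tested with and without menaquinone restored, and I will sample for longer. A defect confined to the depleted mutant, and reversed by supplementation, would keep the pathway on our list.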